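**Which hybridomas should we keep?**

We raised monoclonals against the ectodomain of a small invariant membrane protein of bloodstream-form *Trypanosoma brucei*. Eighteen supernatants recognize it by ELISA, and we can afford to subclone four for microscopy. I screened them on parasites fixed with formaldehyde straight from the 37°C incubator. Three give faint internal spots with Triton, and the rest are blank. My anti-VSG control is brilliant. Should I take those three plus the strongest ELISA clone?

**Best answer**

Rescreen on cells chilled before fixation, or you may discard your best antibodies. At 37°C, formaldehyde appears to cross-link the mobile VSG coat over shorter proteins. Triton extracts lipid and leaves that barrier standing. Your control cannot warn you, because VSG itself stains either way.

Dilute the culture with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. Pellet at 4°C, wash away the serum and resuspend, using the same cold buffer. Only then add an equal volume of ice-cold 6% paraformaldehyde, and leave the tube at 0°C for 10 minutes. Room temperature is not a safe compromise. Wash twice, settle on poly-lysine, and block for an hour in 5% BSA with 0.1 M methylamine.

Try every supernatant with and without 0.1% Triton. Favour clones that stain without detergent, and check their specificity on a null mutant if you have one. This effect is known from very few proteins, so keep warm-fixed wells alongside to see whether it applies to yours.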